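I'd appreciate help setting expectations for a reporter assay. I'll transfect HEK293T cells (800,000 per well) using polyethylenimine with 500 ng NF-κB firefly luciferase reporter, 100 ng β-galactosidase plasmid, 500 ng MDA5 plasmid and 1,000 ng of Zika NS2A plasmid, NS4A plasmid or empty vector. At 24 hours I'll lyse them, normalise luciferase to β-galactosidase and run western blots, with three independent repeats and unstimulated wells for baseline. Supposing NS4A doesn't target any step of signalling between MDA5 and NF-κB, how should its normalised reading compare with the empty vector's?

Normalising to β-galactosidase was designed for wells that differ mainly in DNA delivery or lysate recovery. It assumes that both reporters scale together and that the stimulus stays constant. That works well when the stimulus is a fixed dose of added cytokine. Here the stimulus is MDA5, which must itself be expressed from a co-transfected plasmid.

Empty vector matches DNA mass but makes no protein. The NS4A plasmid supplies nearly half the DNA and drives production of a hydrophobic protein that accumulates in and remodels endoplasmic reticulum membranes. Competition for expression machinery, together with membrane stress, can plausibly lower co-transfected expression by tens of percent to severalfold, as a rough estimate. A general loss affects luciferase twice, through reduced capacity to make the enzyme and through reduced MDA5 driving its promoter. Dividing by β-galactosidase removes only the first effect. If expression halves and signalling is proportional to MDA5, luciferase falls to about a quarter, β-galactosidase to a half, and the ratio to a half.

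Saturation of the pathway by 500 ng of MDA5 plasmid would cushion this, but saturation has not been shown, and MDA5 signals through cooperative assembly, which can steepen its dose response. Endoplasmic reticulum stress could also activate NF-κB, although probably too weakly to offset a substantial loss of MDA5 drive.

The NS4A reading is therefore likely to fall below the empty vector's even without any targeting of the pathway, by an amount that must be measured. Raw β-galactosidase and MDA5 blots should be examined, because a fall in both would point to general suppression, which an actin loading control would miss. An unrelated endoplasmic reticulum membrane protein expressed at a similar level is a better comparator, and an MDA5 titration would allow comparison at equal MDA5 protein. At matched MDA5 levels, the apparent inhibition should largely disappear.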